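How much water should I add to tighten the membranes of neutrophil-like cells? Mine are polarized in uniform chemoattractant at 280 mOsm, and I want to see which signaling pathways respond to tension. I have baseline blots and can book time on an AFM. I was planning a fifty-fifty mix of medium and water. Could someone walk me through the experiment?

Add enough to exceed what your cells can buffer, which may be much more than you planned. Tension does not scale with dilution. Stimulated HL-60 cells can stay polarized at 140 mOsm with tether force still around 40 pN. At 70 mOsm, expect polarity to disappear and force to climb by about half.

The evidence for no change at 140 is thin, small or brief rises remain possible, and other labs get mixed results. Test your own system as follows.

1. Prepare several doses. To take volume V from osmolarity C₀ to C, add V(C₀/C − 1) of water. For you, one volume gives 140 mOsm and three give 70. Include intermediate doses, since the threshold is unknown, and maintain the chemoattractant concentration.
2. Watch the cells. Leading edges that persist suggest they are still coping.
3. Measure individual cells before dilution and again about five minutes later. Press a concanavalin A-coated cantilever onto the cell at 100 pN for 5–10 seconds, pull back 10 µm, and hold. The step when the tether snaps is the static force, F.
4. Throw out traces with several steps, which mean several tethers. Also exclude tethers surviving more than 15 seconds, because actin polymerizes inside them.
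5. Calculate apparent tension as T = F²/(8π²B), assuming a fixed bending rigidity B of about 2.7 × 10⁻¹⁹ J.
6. Pick the mildest dose giving a repeatable force increase within cells. This choice matters most.
7. Check that the WAVE2 complex leaves the membrane and Akt S473 phosphorylation rises.
8. Because heavy dilution has other effects, confirm your signaling results with a 40% radial substrate stretch, roughly equivalent to 70 mOsm. Plate the controls on pre-stretched substrate.

If you compare genotypes, include their baselines, since different tensions can converge at 70 mOsm. Titrate afresh for unstimulated cells, other cell types, new media or earlier time points.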